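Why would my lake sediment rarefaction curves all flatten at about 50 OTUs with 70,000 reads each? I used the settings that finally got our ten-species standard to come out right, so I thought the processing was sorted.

Your settings are most likely removing real diversity. Lake sediment should give thousands of OTUs at that depth. An even ten-species standard has few or no rare members, so harsh filtering makes it look perfect while stripping most of a sediment community, and curves flatten once the rare OTUs are gone.

Count reads and OTUs after each step for one sample, and look for these causes in order:

- An abundance cutoff is too high. A threshold of 0.1 to 1% could explain this, so remove it or discard only singletons. No cutoff suits every community, so compare what several mild ones retain in the sediments too.
- Reads are being matched to a restrictive reference, possibly the standard's own. Switch to de novo clustering or ASVs.
- Quality filtering or merging discards most reads, or clustering is too loose. Try two expected errors per read, at least 20 bases of overlap and 97% identity.

The quickest check is to rerun two sediments and the standard through DADA2 with near-default settings. If sediment richness jumps, reprocess everything from raw reads. If it stays near 50, check DNA yields and blanks, because scarce or inhibited template can also limit diversity. Try a tenfold dilution for inhibition, or re-extract if yields were poor.

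Judge the standard by whether all ten members appear in sensible proportions, and accept a few tiny extras. If mild filtering leaves it several-fold too rich, check for missed chimeras and contamination and change pipeline. QIIME 1 uclust can leave hundreds of spurious OTUs, whereas UPARSE, mothur and DADA2 usually leave far fewer.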